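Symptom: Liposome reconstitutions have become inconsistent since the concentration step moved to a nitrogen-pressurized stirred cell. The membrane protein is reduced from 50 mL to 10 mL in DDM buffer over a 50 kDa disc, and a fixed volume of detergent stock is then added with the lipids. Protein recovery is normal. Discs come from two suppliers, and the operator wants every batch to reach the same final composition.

Likely cause: The discs may leave different amounts of DDM behind. A 70 kDa micelle is not necessarily stopped by a 50 kDa rating. Among spin concentrators with that rating, polyethersulfone can pass dilute DDM freely while regenerated cellulose accumulates it. Those behaviors are only a rough guide to a stirred cell, so calibrate each disc type.

Remedy:

1. Process protein-free buffer at the usual detergent concentration, pressure, stirring speed and volumes.
2. Assay feed, retentate and filtrate, and confirm that all the detergent is accounted for.
3. Calculate cf = (final − initial) / [(n − 1) × initial], where n is the fold concentration. Zero indicates free passage and one indicates full retention.
4. For each batch, estimate free DDM as initial × [1 + cf × (n − 1)]. Multiply by retentate volume and add protein-bound DDM, usually under 2 g per gram of protein.
5. Replace the fixed addition with (target concentration × mixture volume − amount present) / (stock concentration − target concentration).

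Recalibrate whenever the starting detergent concentration changes. If the protein is abundant, lipids are present or the disc fouls, assay the actual retentate.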